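Can a phage multiply in a bacterium without ever making a plaque? It can. A visible hole in a bacterial lawn requires successive infections to travel through agar before the lawn matures. Some phages reproduce but lose that race, and their hosts are revealed by measuring whether phage numbers rise in broth.

The wider point is that a convenient signal often has requirements of its own. Anything that fails them looks inactive, until a different consequence of its activity is measured.

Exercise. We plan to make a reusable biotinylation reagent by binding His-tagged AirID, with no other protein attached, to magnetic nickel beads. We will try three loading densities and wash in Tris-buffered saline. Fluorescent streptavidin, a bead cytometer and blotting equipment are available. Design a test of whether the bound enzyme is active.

Solution. It is tempting to add biotin and ATP, wash, and stain the beads. Here catalysis stands for phage reproduction and bead fluorescence for the plaque. Fluorescence additionally requires the label to stay on the enzyme, so dim beads could lead us to blame immobilisation for a loss that never occurred.

In solution, active unfused AirID gives no detectable self-biotinylation band, in contrast to BioID, TurboID and fusions such as AirID–p53. The cause is unsettled. Crowding on a bead might change matters, so dim beads are only a suspicion.

Incubate the beads with biotin, ATP and an AviTag protein that has no His tag and differs from AirID in size. Run bare beads and soluble enzyme in parallel. Remove the beads and blot the liquid. Active preparations should label the substrate above the bare-bead control, however faintly the beads themselves stain.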